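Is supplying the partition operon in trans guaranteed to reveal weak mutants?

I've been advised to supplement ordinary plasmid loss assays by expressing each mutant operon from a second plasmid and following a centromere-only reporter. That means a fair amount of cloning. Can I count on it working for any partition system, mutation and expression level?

No, although it works for mini-F SopB variants that stimulate the SopA ATPase poorly. In E. coli MC1061 growing in minimal glycerol medium, these barely or modestly increase loss in cis, but increase it hundreds of times in trans. Wild type stays stable. A cis assay alone therefore makes faulty proteins look acceptable.

For those alleles, express sopAB from the lac promoter on a pSC101 vector in a LacI-free host, and follow a sopC-bearing mini-F lacking sopAB and functional ccdB. That gives about ten times the native protein level. Stick with that level, since the extra protein may be what sensitizes the mutants.

For other systems and mutation classes, the outcome is unsettled. Include wild type and a known weak allele. You want the former fully stable and the latter further from wild type than it is in cis. If either test fails, measure protein levels and try adjusting expression first.

Do the cloning, and once those controls behave, rank your mutants in trans while reporting natural plasmid stability from cis.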